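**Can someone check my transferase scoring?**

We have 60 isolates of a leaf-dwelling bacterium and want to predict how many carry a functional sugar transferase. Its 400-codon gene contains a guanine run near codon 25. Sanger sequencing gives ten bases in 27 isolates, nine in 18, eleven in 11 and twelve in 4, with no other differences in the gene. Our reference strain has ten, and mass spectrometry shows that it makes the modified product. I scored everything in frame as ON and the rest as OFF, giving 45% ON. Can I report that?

**Best answer:** Subtract your proven active length from every length you observed, and look for nonzero multiples of three. Your lengths of nine, ten, eleven and twelve give −1, 0, +1 and +2. There are no such multiples, so your scoring stands.

Equating an intact frame with a working enzyme becomes risky when a run differs from the proven allele by whole codons, as seven or thirteen would here. The protein then loses or gains an amino acid, which it may not tolerate, and that length needs its own assay before being counted. In your collection, however, every in-frame isolate has exactly the same gene as the strain whose product you detected. Those 27 encode a protein already known to work.

The other 33 shift frame near codon 25 of 400, far too early to spare the functional enzyme, so OFF is the appropriate prediction. That includes the twelve-base isolates, because the frame depends on the difference from ten.

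Go ahead and report 27/60, or 45%, as predicted ON.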